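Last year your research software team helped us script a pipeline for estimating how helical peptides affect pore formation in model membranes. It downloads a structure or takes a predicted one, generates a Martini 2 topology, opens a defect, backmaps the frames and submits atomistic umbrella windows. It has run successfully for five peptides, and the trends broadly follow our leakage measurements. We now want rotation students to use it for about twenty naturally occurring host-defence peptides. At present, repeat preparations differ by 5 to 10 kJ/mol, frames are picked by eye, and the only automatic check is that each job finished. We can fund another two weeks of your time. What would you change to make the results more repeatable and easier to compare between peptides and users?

I would spend the two weeks standardising what enters the umbrella windows, starting with secondary structure. Martini 2 fixes this from the input, so a micelle NMR structure and a prediction can give the same peptide different flexibility. Build known helical regions as ideal helices, set the assignment explicitly, and flag prolines, central glycines and disulphides for review. Where experiments indicate spanning helices, assign a continuous helix even if the structure is kinked. A hinge can trap U shapes that survive backmapping and raise the pore cost by more than your scatter. The evidence for this default is mixed, so check it by running both versions for a kinked peptide, and wherever the pore-bound shape is uncertain, reporting them separately.

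Use the rest of week one to put lipid composition, peptide-to-lipid ratio, protonation, terminal chemistry, salt and software versions into one configuration file. Replace picking by eye with seeded random selection near each target coordinate value, after a fixed equilibration. Record bend, tilt, rim occupancy and the numbers of spanning and U-shaped peptides before and after backmapping, and pause for review when these look unusual. Avoid automatically discarding bent peptides, which may be real.

In week two, add checks for backmapping chirality errors, histogram overlap and drift between time blocks, with a one-page report. Make three independent preparations the default and calculate uncertainty between them, because bootstrapping one run misses your preparation scatter. Three repeats will probably still leave differences of about 5 kJ/mol unresolved.

Finally, rerun one strong peptide, one weak peptide and a bare membrane as references, and have each student reproduce one before starting. If compute is tight, screen all twenty in Martini and take a representative subset to atomistic detail.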